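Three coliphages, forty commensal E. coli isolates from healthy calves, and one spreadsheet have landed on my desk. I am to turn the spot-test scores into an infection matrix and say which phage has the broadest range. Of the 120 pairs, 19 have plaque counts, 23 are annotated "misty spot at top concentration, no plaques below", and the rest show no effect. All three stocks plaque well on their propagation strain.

My first instinct is to put zeros in those 23 cells. But a missing plaque only tells me that infection did not spread visibly through agar. Some pairs might still yield plenty of progeny, and even a few could reorder my phages. Good plaques on the propagation strain say nothing about that. Ones would be equally unjustified, since abortive infection or bacteriocins could leave the same mist.

I need to measure multiplication pair by pair. I will inoculate log-phase broths at one phage per ten cells, sample immediately, and sample again after shaking for 24 hours at 37 °C. Filtered samples get counted on the propagation strain. Alongside go bacteria alone, phage alone, and phage with its usual host. I will run duplicates on two separate days.

A pair earns a one, flagged as broth-identified, if log10(final/starting titre) repeatedly exceeds counting error and the phage-alone drift. Borderline pairs get repeated, and the others read "no amplification detected under these conditions". I have no reliable way to predict how many will rise, so the ranking waits.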